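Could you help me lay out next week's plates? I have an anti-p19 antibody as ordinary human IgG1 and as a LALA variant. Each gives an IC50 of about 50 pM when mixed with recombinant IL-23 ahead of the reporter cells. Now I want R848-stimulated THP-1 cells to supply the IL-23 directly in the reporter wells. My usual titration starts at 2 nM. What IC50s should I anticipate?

Expect roughly 50 pM for the ordinary IgG1 and 500 pM for LALA, with 250-1,000 pM plausible. Your usual series could miss the LALA plateau.

It is natural to assume that LALA will keep its old value, since its binding site is unchanged. However, intercepting a continuous local supply of IL-23 seems much more demanding than binding it beforehand. Tethering to CD64 on the producers lets the ordinary IgG1 roughly break even.

1. Establish baselines by premixing each antibody with conditioned medium, and rescale these predictions if necessary.
2. Give THP-1 cells 10 ng/mL IFNγ overnight, then stain for CD64.
3. Seed a 96-well plate with 250,000 THP-1 cells and 20,000 reporters per well.
4. Add 8 µg/mL R848 alongside antibody, starting at 100 nM for twelve threefold dilutions.
5. Read when an antibody-free time course peaks, at around 16 hours.
6. Use four-parameter fits with both plateaus, average the log IC50s, and report both baseline shifts and the LALA-to-wild-type ratio.

These estimates have limited support, so use them to place your dilutions and let your curves decide.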